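This method is for counting dividing oligodendrocyte precursor cells (OPCs) after brain irradiation. Treating every NG2+/Ki67+ cell as an OPC can overcount them, because dividing Iba1+ cells (called microglia here, though Iba1 also marks macrophages) can label for NG2 in adult rat brain. Most dividing microglia keep extensive processes, so branching does not rule them out. The size of the overcount has to be measured in your own tissue.

A week after 10 Gy to the whole brain, dividing microglia increase about eightfold in the hippocampus and corpus callosum of young adult rats. Across adult ages, dividing presumptive OPCs also increase, about two- to sixfold by region with microglia excluded. Their response is real, but pooling the two populations could exaggerate it.

Some microglia probably carry NG2 themselves, although the signal could instead come from adjacent OPC processes, ingested protein or nonspecific staining. In any of these cases, a true Iba1+ cell does not belong in an OPC count.

To check your tissue, label a few treated and age-matched sham brains for Ki67, NG2 and Iba1 together, with single-stain controls and a control omitting the NG2 primary antibody. In each group, measure c, the fraction of NG2+/Ki67+ cells that are Iba1+. One way to score cells is to collect confocal stacks in 0.5 µm steps and require Iba1+ cytoplasm around the Ki67+ nucleus.

If c is appreciable in either group, the first thing to try is counting only Ki67+/NG2+/Iba1− cells as presumptive OPCs. Stain additional sections for NG2, Iba1 and a second OPC marker, PDGFRα, to test whether retained cells are positive and excluded cells negative. In adult rats, nearly all NG2+/Iba1− cells express PDGFRα. Report both dividing populations, for example per cubic millimeter by region, age and time point. The corrected fold change equals the pooled fold change × (1 − c_treated)/(1 − c_sham), so pooling inflates the fold change only when c is higher after treatment.

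The NG2 overlap occurs in adult male rats, and the increases above apply to a single 10 Gy dose. The rise in dividing microglia varies with age and region and largely subsides by ten weeks. For females, other species, doses, insults or NG2 antibodies, add Iba1 as a cheap precaution, and run the check before restaining a whole series.

By default, include Iba1 from the start, and keep pooled NG2+/Ki67+ counts when c is negligible in both groups.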